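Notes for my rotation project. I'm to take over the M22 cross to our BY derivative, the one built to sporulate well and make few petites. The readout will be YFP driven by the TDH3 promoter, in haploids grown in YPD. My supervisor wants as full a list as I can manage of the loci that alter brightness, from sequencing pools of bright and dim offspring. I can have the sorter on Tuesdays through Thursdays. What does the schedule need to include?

I should put three meioses ahead of the first sort. In this cross, that reveals considerably more loci than one meiosis, and two extra sorts don't make up the shortfall. Re-sorting strengthens signals and can add small-effect loci, but most peaks keep their position and direction. Selection sees the net effect of a linked block, and I need recombination to shorten the blocks. Whether that mainly frees opposing neighbors or splits broad peaks is unsettled, and my schedule is the same either way.

First I'll sporulate the hybrid on potassium acetate to at least 50%. I'll digest for an hour in 200 µL of 0.3 mg/mL 100T zymolyase, wash, and vortex in water for two minutes so that the spores stick to the tube. After a gentle rinse, I'll sonicate for 10 seconds in 0.02% Triton-X. The spores then mate overnight on YPD, and I repeat until they have been through three meioses, never selecting on YFP.

Results differ between labs, so I need to see the gain in my own hands. I'll save some first-round progeny and give them the same sorting and sequencing.

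For each population I'll collect over a million haploids of one mating type, gate the middle 80% by size, and take 100,000 cells from each 5% tail of size-corrected fluorescence. I also need a random sort that ignores YFP, to estimate the false discovery rate. My three-day slot allows two re-sorts of each pool in its own direction, with 20 hours of regrowth before each. Those are the first things to drop if time gets short.

Then I'll sequence and call peaks from the allele-frequency differences between high and low pools. I expect clearly more after three meioses at the same false discovery rate, and will keep the cycles on that basis, moving the time to replicates otherwise. Today I'll start sporulation and book the sorter for after round three.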